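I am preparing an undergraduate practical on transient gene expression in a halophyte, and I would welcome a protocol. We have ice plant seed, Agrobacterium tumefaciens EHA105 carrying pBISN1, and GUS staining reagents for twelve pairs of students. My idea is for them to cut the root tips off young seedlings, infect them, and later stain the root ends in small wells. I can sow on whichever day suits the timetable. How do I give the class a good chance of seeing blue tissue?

Most people would stain the end they had cut, as you propose, but your students would be looking at white roots even after a successful transformation. With this strain and vector in young ice plant, removing the root tip increases the share of seedlings that stain. The staining itself is mainly in the cotyledons, less often in the hypocotyl, and absent from roots. The most valuable change is to put cotyledons in the wells.

1. Sow so that the seedlings are three to five days old on infection day. Avoid sowing at one weekly class and infecting at the next. Seedlings wounded and infected at seven days rarely stain, and then only in the hypocotyl.
2. Induce the bacteria in acidic AB-MES medium containing 200 µM acetosyringone.
3. Resuspend them in Murashige and Skoog medium at 2.5 × 10⁹ cfu/mL.
4. Have the students remove the root tips and infect the seedlings. The cut is worth making because it gives the class more positive seedlings.
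5. Co-cultivate for two days.
6. Wash the seedlings and allow one day of recovery with timentin. This puts staining three days after infection, so book the room accordingly.
7. Have each pair stain cotyledons from several seedlings for GUS, since not every seedling will be positive. The GUS gene in pBISN1 contains an intron, so bacteria left on the tissue cannot account for the colour.

If a later class uses another construct or assay, prepare by dividing one infected batch into cotyledons, hypocotyls and roots. Test equal amounts with a readout that bacteria cannot generate, and give the students the organ with the strongest signal.

For this year's handout, explain that an unstained root is expected and does not mean the experiment failed, and replace “collect the root ends” with “collect the cotyledons”.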